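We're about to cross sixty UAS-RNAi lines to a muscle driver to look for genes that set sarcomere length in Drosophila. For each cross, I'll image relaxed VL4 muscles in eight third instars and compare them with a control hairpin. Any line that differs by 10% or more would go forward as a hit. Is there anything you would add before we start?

Record fibre length too. Smaller larvae have shorter sarcomeres, very likely even among third instars, so poor growers could become false hits. Labs disagree on this relationship, so plot sarcomere against fibre length in about 20 identically prepared controls of varied size. Multiply the slope by each line's mean fibre-length difference from controls. Unless that is clearly negligible beside 10%, compare fibres of similar length or, where knockdown changes fibre length, try it as a covariate. That adjustment is unproven and can mask real hits, so list raw and adjusted effects before choosing lines.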